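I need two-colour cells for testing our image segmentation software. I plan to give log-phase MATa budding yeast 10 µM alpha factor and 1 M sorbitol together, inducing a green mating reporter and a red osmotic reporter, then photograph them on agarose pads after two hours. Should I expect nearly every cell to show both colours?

You are counting on cells to keep working through two strong treatments at once. Harm builds with dose and time, and a disabled cell can pass for one that simply isn't responding. In liver flukes given prolonged hydroxyurea, dividing cells stay scarce after washout, possibly because the supposed pause has killed them.

Here, casualties would shrink your two-colour group. This particular mixture kills about a third of yeast in two hours, for unknown reasons. Dead cells make no reporter but can fluoresce red, so you would blame the software for missing green.

Use 0.75 M KCl in place of sorbitol, which brings death down to about 6%. Stain the doubly treated culture with 0.01% methylene blue, count several hundred cells, and keep dead ones out of your test images.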